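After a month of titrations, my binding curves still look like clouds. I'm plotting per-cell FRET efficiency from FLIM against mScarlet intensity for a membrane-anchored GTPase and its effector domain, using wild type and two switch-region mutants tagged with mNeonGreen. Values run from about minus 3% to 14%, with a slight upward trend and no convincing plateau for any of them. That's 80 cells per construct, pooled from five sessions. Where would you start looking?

I'd start by coloring your existing points by session. Pooling can blur both axes, because mScarlet intensity depends on the day's settings, and a 0.1 ns shift in the mNeonGreen reference produces about three FRET points, enough to explain your negative values.

1. If the sessions separate, recalculate each against its own donor-only cells. Normalize red intensity to a dye standard or mNeonGreen-mScarlet tandem imaged that day, and keep temperature constant. Give each construct its own reference too, since a point mutation may shift the donor-only lifetime. That would offset a whole curve without scattering it, so suspect it if the negative values belong mostly to one mutant.
2. Next, color by donor brightness. If bright donors sit low, there is too little acceptor to occupy them. Binding depends on free acceptor, so select a narrow band of dim donors with acceptor in excess.
3. Check where you're measuring. Whole-cell averages mix plasma membrane with internal pools that may not bind. Fit a membrane mask and, if the soluble effector carries mScarlet, use its cytosolic intensity to estimate free concentration.
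4. Look at donor-only scatter within one session. If its standard deviation exceeds about one FRET point, fix the measurement first. Pool each mask into one decay, aim for 50,000 to 100,000 photons, and plot lifetime against count rate. Short values in bright cells suggest pile-up, while deviations in dim cells suggest background.
5. If the clouds tighten but never flatten, you may be short of saturation or of active GTPase. Wild type can be mostly GDP-bound, with activity varying between cells, and switch mutants may barely bind. Standardize serum starvation and stimulation.

For the next attempt, run one session with wild type, a constitutively active mutant, a nonbinding effector control and each donor construct alone. Hold donor DNA low and span roughly 1:1 to 1:8 donor to acceptor, keeping total DNA constant.

If the active mutant plateaus, the assay works, and you can compare the others at matched acceptor levels without forcing a Kd fit. If it resembles the nonbinding control, move the effector's tag or change the linker before collecting more cells.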